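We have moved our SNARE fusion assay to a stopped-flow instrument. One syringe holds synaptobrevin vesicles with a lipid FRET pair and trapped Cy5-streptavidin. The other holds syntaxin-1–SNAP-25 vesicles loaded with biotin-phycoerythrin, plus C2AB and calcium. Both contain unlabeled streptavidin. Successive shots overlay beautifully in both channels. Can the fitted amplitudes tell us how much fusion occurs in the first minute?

They cannot yet, because both amplitudes can depend strongly on which vesicles carry which probes, especially with C2AB. Repeated shots and leakage protection will not expose that.

Prepare another pair with the lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 vesicles and biotin-phycoerythrin in the synaptobrevin vesicles. Match lipid concentration, protein incorporation, size and probe spectra to the original pair, then shoot both under identical conditions. Report each separately. If they disagree beyond preparation scatter, neither amplitude nor their mean measures the extent of fusion. If they agree, proceed to calibration.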